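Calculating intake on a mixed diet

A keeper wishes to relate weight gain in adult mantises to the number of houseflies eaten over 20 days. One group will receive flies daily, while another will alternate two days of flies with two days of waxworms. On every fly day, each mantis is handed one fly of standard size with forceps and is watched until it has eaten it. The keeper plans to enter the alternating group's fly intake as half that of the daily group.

A feeding calendar can misrepresent intake when predators choose how much to take from a surplus. Adult Orius majusculus bugs, for example, remove only about a third as many young caterpillars per prey period when these alternate with rich moth eggs every two days as when caterpillars are the sole food. Such designs call for removal counts under each schedule, an exclusive diet as the worst case, and a control alternating rich food with no prey.

Here the ration is one fly, and each fly is seen to be eaten. Intake per fly day is therefore the same in both groups, whatever the waxworms do to appetite. There is no surplus to ignore and no unexplained disappearance to correct for, so predator-free cages and a separate removal ratio would add nothing.

Fly intake is simply the ration multiplied by the number of fly days. That makes 20 flies for each mantis in the daily group and 10 in the alternating group. The keeper should enter one half as planned, and record the waxworms alongside it when analysing weight gain.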